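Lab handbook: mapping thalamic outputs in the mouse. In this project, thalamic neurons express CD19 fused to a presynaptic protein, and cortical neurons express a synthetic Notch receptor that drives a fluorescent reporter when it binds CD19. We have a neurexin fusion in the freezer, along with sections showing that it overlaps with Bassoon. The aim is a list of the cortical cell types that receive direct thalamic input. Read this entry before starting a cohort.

The receptor reports membrane contact, and axons touch many cells on which they make no synapse. In flies, neurexin fusions label non-partners despite active-zone enrichment, so Bassoon overlap cannot qualify our construct.

1. Prepare synaptobrevin and syndecan fusions alongside neurexin. These two can be selective in the fly antennal lobe, but labs report mixed outcomes, so verify each in mice.
2. Choose a pathway where independent evidence identifies both partners and adjacent non-partners. Distant cells cannot reveal activation by contact.
3. Express the receptor and a membrane-bound reporter in both groups, and stain for the receptor. A cell lacking it stays dark with any ligand.
4. Count labeled non-partners with and without donor ligand expression. Reject any fusion that exceeds background. This step decides which anchor we use.
5. Compare labeled partners with expected numbers, because an inactive ligand also looks clean.
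6. Repeat step 4 after any dose increase, since extra ligand may add false partners along with real ones.
7. Report how often each target appears, and confirm new ones by electron microscopy or paired recordings.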